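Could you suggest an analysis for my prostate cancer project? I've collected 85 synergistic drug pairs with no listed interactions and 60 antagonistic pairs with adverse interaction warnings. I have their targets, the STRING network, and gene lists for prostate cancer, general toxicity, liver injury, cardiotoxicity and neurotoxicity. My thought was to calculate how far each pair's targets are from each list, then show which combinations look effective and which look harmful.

The most important change is to stop treating a short distance as evidence of harm. With separation, s = d_AB − (d_AA + d_BB)/2, built from mean nearest-neighbor path lengths, your synergistic pairs will probably be closer to both the cancer and toxicity lists. They may simply have more targets, or more central ones. That explanation is untested, so examine it with unrelated gene lists and random targets matched for count and degree. Correction won't necessarily give the direction you expected.

Use propagation and enrichment for the main comparison.

1. Retain STRING edges scoring above 400, and pool both drugs' targets as seeds.
2. Iterate p ← 0.5Wp + 0.5p₀ until convergence. Here W is the normalized adjacency matrix, and p₀ divides probability evenly among seeds.
3. Remove the seeds and sort the remaining probabilities. Draw a line between the curve's ends, find the point farthest from it, and keep the genes above that point.
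4. Run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes, saving the normalized scores.
5. Compare your groups with rank-sum tests, looking in both directions.

Disease enrichment should tend to be higher for synergistic pairs, while general toxicity and liver injury should be higher for flagged pairs. Cardiotoxicity and neurotoxicity may remain inverted, so inspect how many genes they share with your prostate list.

To label individual pairs, use training folds alone to pick sets behaving as expected and cutoffs maximizing balanced accuracy, typically near 1.2. Give disease sets +1 above the cutoff and −1 below, reversing the signs for toxicity. Average each category, average the two results, and call positive totals effective. Report held-out specificity, which can be poor.

Finally, your groups differ in both synergy and warnings, so you cannot attribute a difference to safety alone. Generic warnings also say little about particular organs.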